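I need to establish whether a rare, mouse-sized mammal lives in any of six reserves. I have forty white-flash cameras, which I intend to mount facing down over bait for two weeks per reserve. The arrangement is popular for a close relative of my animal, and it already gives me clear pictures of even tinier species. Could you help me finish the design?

Measure how often those cameras detect your own species somewhere it is known to live before you visit the reserves. Success with a relative or with tinier animals cannot tell you whether yours will approach. A resident species can appear on camera only about a tenth as often per night as it enters box traps. Findings differ among labs, however, and cameras win for many species, so test both.

Alternate cameras and box traps on the same occupied grids, taking the camera bait away while trapping. For each device, divide independent target detections by working trap-nights to get p. Treat photographs as separate events only after a ten-minute gap.

For a 95% chance of at least one detection, each reserve needs ln(0.05)/ln(1 − p) trap-nights. Choose the device that makes this affordable, and spread extra effort over several locations and visits, since sparse or patchy populations are harder to find.

Accompany every blank survey of n trap-nights with P = 1 − (1 − p)^n. A low P leaves that reserve's status unknown.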